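A system keeps changing after it is disturbed, so a late reading can have the opposite sign to an early one. When the insecticide lotilaner first reaches fly GABA receptors alongside a little GABA, it increases their current. Later pulses are inhibited, possibly because the drug shifts position. Anyone recording only those would miss its initial action.

Exercise.

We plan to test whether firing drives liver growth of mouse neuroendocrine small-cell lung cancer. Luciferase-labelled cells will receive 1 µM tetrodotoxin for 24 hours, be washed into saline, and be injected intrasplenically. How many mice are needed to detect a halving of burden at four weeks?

Solution. The calculation assumes that an initial effect keeps its direction for weeks. Silencing corresponds to the first pulse, and tumour burden to the later ones, although the mechanisms differ. These cells probably compensate during block and become hyperactive on release. Burden rises, so extra mice would only strengthen the false conclusion that firing restrains tumours.

Washout can act as stimulation, and tumours, unlike currents, cannot be scored immediately. Inhibition must therefore continue in the animal. Tetrodotoxin is too toxic for that, so express the inhibitory channel PSAM4-GlyR and verify that its ligand, uPSEM817, suppresses firing. Give 0.3 mg/kg intraperitoneally, five days a week from day three. Pilot cells with and without the channel, each with ligand or vehicle, and calculate group sizes from that pilot.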